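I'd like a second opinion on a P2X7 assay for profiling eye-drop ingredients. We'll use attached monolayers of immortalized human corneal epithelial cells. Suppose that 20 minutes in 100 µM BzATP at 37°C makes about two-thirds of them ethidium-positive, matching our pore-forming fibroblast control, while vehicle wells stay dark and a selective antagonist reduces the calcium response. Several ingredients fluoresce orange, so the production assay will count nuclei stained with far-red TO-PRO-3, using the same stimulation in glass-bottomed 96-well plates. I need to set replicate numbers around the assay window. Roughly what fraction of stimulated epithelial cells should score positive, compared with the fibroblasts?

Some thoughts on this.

Carrying over the two-thirds figure assumes that whatever admits ethidium also admits TO-PRO-3. Dark vehicle wells argue against generally leaky monolayers, and the antagonist supports the presence of functional P2X7. However, it was tested on calcium entry, which requires only the ion channel. Neither observation establishes that the epithelial cells have the same dye permeability as the fibroblasts.

Ethidium is a compact, singly charged cation of about 314 daltons. TO-PRO-3 is longer, doubly charged and roughly 100 daltons heavier without its counterions. A restricted pathway could pass enough ethidium in 20 minutes to make a nucleus positive while largely excluding TO-PRO-3. Counting positive nuclei also hides differences in flux once both cell types cross the threshold, so the apparent match is weaker evidence than it seems.

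Such a restriction is plausible here. P2X7 permeability depends on splice variants, membrane composition and associated pathways such as pannexin channels. Corneal epithelium is a barrier tissue that uses P2X7 signalling in wound repair, a role compatible with calcium entry but little extensive permeabilization. Fibroblasts chosen for pore formation are much more likely to admit both dyes. Glass bottoms and orange ingredients should pose little difficulty for far-red detection, leaving dye entry as the main risk.

The best planning estimate is that few epithelial cells will score positive, probably under a tenth and possibly no more than with vehicle, while the fibroblasts remain near two-thirds. This is a moderately confident inference, and extra replicates would not rescue an absent window. Before fixing replicate numbers, run one plate comparing both dyes in both cell types, with vehicle and antagonist wells. If the gap appears, retain ethidium and wash out the fluorescent ingredients before imaging.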